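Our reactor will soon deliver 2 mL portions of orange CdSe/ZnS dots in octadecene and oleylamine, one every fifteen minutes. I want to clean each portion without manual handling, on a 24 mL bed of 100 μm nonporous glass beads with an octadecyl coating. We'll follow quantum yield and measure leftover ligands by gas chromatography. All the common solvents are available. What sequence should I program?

The awkward part is that you need both to immobilize a product and to strip away the liquid it travels in. On a smooth support, that liquid can be the adhesive, so the order matters. A solvent that cleans well may prevent capture if it arrives first.

For you, the adhesive is the ligand-rich octadecene. Starting with ethanol, as you would in a centrifuge tube, dissolves some of it and leaves flocs with no grip of their own. You would lose dots before elution began. Acetone and isopropanol probably do the same.

Begin with methanol, because its immiscibility with the crude lets the oil coat the beads and keep the dots there. Confirm under UV that a shaken sample gives glowing beads, and find the volume, VE, that clears 99.5% of a dye injection.

Then program methanol conditioning, loading with methanol at up to 10 mL/min, and about 2 VE of methanol washing. Ethanol comes next, for only about 0.5 VE, since it pulls impurities from the film more efficiently but can also release dots. Shorten that step if orange emission appears downstream, and finish with hexane, collecting the fluorescent fraction.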